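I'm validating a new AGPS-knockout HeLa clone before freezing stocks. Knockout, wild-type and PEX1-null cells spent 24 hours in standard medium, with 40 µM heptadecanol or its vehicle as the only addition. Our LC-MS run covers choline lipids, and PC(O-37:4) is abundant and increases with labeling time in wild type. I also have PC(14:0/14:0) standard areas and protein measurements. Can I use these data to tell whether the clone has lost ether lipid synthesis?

Reading synthesis from one ether PC marker is the usual shortcut, and it can mislead when cells receive extra palmitate. That supplement lowers ether PC labeling in wild type and can restore ether PE in beta-oxidation mutants without changing their PC. Your cultures received only label or vehicle. Under those conditions either class detects a synthesis defect, so go ahead with PC(O-37:4).

For each dish, divide the marker area by the PC(14:0/14:0) area, multiply by the quantity of standard added, and divide by mg protein. Subtract each line's vehicle value from its heptadecanol value, and report the difference in arbitrary units. Then compare the clone directly with wild type.

A true AGPS knockout should incorporate almost nothing, much like your PEX1-null control. Make sure you have integrated the ether species, because odd-chain diacyl lipids still form when this pathway is absent. The measurement reflects net incorporation and does not test fatty alcohol supply, but AGPS uses the alcohol you provide, so its loss will show. You do not need another run for PE.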